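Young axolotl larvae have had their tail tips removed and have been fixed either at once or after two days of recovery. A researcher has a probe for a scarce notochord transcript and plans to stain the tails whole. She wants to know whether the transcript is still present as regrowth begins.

Before saturation, color roughly follows transcript amount × reagent access × development time. A cut notochord is accessible, whereas healing covers it. With time held constant, color can therefore vanish while transcript stays unchanged.

It follows that conditions must be set on healed tails, by raising access and time. Try proteinase K for 15 minutes, washes of 10 minutes in PBS with 0.2% Tween, and BM Purple with levamisole for 24 hours, watching morphology and sense controls. These are provisional Xenopus values, so check axolotl negatives by hybridizing on sections.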